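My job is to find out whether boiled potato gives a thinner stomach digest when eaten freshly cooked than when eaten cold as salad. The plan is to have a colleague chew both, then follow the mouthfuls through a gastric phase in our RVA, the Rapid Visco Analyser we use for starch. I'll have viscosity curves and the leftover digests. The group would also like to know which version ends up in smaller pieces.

Before trusting a curve, I need to know that the contents are mixing. With chewed cereals, the paddle hauls the mass around the smooth cup and mixes it poorly. That has only had passing mention, and neither its cause nor its effect on readings is established. Potato isn't a cereal, so I have to look for myself.

I'll stop a pilot of each version early and check for a lump riding on the paddle. If either has one, I'll attach three plastic strips, 1 × 1 × 50 mm each, vertically at equal intervals inside the cup. With the standard paddle, these cut the narrowest gap from 1.9 mm to about 1 mm. This gets bread and porridge mixing, but I'll need another pilot to confirm it for potato.

I'll start from the conditions that work for cereals in that cup. I'll discard my colleague's first three mouthfuls, measure the dry matter of each chewed food and add water to reach about 25% solids. Chewed potato could already be wetter than that, in which case my mixing check must be at the solids level I really use. Next I'll add simulated gastric fluid with pepsin and adjust to pH 3, for a final 1:1 dilution, nominally 12.5% solids in 25 ml. I'll stir at 120 rpm and 37 °C for 120 minutes, logging every second.

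I'll read the baseline apart from any spikes and compare final viscosities. Strips change the geometry, so those values would be comparative. Spikes might be chunks catching between paddle and strip, which makes their disappearance only a hint of disintegration speed. Their duration won't give me final particle size. For that I'll neutralise with bicarbonate and wet-sieve the same day, from 3150 down to 250 µm.

I'm booking the pilots first. If both versions mix, I'll keep the plain cup. If either drags, both go in the baffled cup at fixed settings, once I've seen it mix them.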